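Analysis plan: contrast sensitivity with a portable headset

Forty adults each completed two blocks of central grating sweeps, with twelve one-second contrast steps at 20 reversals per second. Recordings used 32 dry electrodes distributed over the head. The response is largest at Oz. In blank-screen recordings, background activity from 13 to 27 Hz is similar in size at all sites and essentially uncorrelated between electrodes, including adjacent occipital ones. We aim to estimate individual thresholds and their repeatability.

We will use the conventional whole-head average reference. A small occipital reference is worth adopting when a compact Oz response lies on noise shared with its neighbors, because the noise cancelled can then outweigh the signal lost. Our background activity is uncorrelated between electrodes, leaving nothing common to cancel. Subtracting neighbors would remove some response and add their independent noise, whereas a 32-channel mean adds very little.

Bad channels will be interpolated before referencing. Trials will be averaged in the time domain within each step and block. The 20 Hz Fourier amplitude will be standardized using the mean and standard deviation of six bins on either side, omitting 19 and 21 Hz. For each participant, we will analyze the electrode with the greatest mean z across the six highest contrasts.

Proceeding from high to low contrast, the threshold will be the last nonsignificant step preceded by at least three of four steps above z = 2.33. We will report failed estimates and between-block ICC(3,1), with intervals from resampling participants.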